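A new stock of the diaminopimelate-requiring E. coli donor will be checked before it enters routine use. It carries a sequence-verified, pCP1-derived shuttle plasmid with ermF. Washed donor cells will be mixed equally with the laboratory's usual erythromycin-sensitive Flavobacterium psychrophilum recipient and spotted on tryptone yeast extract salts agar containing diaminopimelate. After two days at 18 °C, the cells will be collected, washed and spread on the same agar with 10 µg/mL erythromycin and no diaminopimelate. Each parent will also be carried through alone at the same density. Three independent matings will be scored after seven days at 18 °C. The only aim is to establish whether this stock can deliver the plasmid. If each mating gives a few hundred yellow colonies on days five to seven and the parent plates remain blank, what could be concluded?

Colonies on the selective plates could be surviving donors, resistant mutants of the recipient, or recipients that acquired the plasmid. Donor survival is the easiest to exclude. The strain cannot build its cell wall without diaminopimelate, washing removes most of what is carried over from the mating agar, and the donor-only plates are blank. Even if neighbouring recipients supplied a trace of the compound, E. coli would not be expected to form yellow colonies under these conditions. The colour and the appearance at five to seven days both suit F. psychrophilum at 18 °C.

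Spontaneous erythromycin resistance would also give yellow colonies, so pigment alone does not decide the matter. The recipient-only control does that work, having passed through the same steps at the same density. Mutation would have to produce hundreds of colonies in each of three independent matings and none in the recipient alone, which is very unlikely. The same control argues against decay of the antibiotic over the week or a contaminant in the recipient culture.

Could the donor simply shelter sensitive recipients from the drug? The ermF product methylates the ribosomes of the cell that makes it and does not destroy erythromycin, so it offers neighbours no protection. Washed donors that cannot grow are also an improbable source of enough shelter to yield hundreds of discrete colonies. Acquisition of the plasmid explains the result readily, since its sequence is verified and both the pCP1 replicon and ermF function in this host.

Some colonies may be siblings that arose by division during the two-day mating, so the count is not a tally of independent transfers. Nor would it establish long-term plasmid stability or success with another recipient. Neither limitation bears on whether this stock can deliver the plasmid, and molecular checks of the colonies would add little to that narrow question.

The result would show, with high confidence, that the new stock transfers the plasmid to the usual recipient. It could enter routine use without further testing.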